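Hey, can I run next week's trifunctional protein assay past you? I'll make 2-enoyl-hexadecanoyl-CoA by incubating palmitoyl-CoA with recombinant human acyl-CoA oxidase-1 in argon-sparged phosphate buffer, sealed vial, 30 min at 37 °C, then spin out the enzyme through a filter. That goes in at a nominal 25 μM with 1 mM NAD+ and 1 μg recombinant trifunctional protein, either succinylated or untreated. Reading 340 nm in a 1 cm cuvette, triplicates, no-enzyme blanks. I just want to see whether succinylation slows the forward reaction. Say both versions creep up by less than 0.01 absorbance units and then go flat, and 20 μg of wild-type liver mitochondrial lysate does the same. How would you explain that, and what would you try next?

The argon is the problem. Acyl-CoA oxidase needs O2 to reoxidise its FAD, so in a sparged, sealed vial it turns over about once, plus whatever residual oxygen allows. Your filtrate will be mostly palmitoyl-CoA, which trifunctional protein can't oxidise.

Fully converting 25 μM substrate to NADH would give about 0.16 absorbance units, so a plateau below 0.01 means under 1.6 μM reacted. That fits a trace of enoyl-CoA running out, and explains why the lysate stalls too. It says nothing about succinylation.

Remake the substrate in air-saturated buffer with plenty of headspace and some catalase to remove the peroxide. Confirm the enoyl thioester by its absorbance rise near 263 nm (roughly 6.7 mM⁻¹ cm⁻¹) or by HPLC, and quantify it after filtering, or simply buy it. Include about 50–100 μM free CoA in the assay so the thiolase step pulls the unfavourable dehydrogenase equilibrium forward. Once untreated enzyme gives a clear, linear signal, compare initial rates for the two versions.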